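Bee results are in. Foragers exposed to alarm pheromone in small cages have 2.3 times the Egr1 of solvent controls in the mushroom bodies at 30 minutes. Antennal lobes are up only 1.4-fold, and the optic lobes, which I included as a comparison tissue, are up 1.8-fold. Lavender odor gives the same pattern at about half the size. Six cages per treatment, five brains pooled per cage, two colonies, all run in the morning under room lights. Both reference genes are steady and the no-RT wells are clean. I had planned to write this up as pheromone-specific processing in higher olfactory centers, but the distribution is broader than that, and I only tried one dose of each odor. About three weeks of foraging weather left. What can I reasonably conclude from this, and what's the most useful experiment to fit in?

You can conclude that alarm pheromone exposure raises Egr1 across several brain regions, with the largest measured rise in the mushroom bodies, assuming the cage-level statistics support it. You can't yet claim pheromone specificity or selectively olfactory processing. Your qPCR controls look sound, and the broad pattern is plausible biology.

My best bet is general arousal, with extra movement and visual input under room lights contributing to both the optic lobe and mushroom body signals, since bee mushroom bodies also receive visual input. Lavender may simply be a weaker stimulus at the dose you chose. Analyze the delta Ct values with treatment, region and their interaction, with colony as a block and cage as a random effect, before calling the mushroom body response larger.

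The most useful experiment is a dose series of both odors, because specificity is the claim you want to make. Run solvent plus three doses of each, in roughly tenfold steps including your current dose. Six cages per treatment makes 42, balanced across days and colonies, with a third colony if possible. Run these in darkness with infrared video, and add solvent and your original pheromone dose under room lights, making 54 cages. Let the bees settle for at least two hours, deliver odors without moving the cages, ventilate treatments separately, and keep the 30 minute collection.

Score locomotion and plot Egr1 against it, since equal liquid doses don't give equal perceived intensities. If both odors fall on one curve, general arousal is the simpler explanation. If pheromone gives more mushroom body Egr1 at comparable activity, you have evidence for a preferential response. An optic lobe rise that disappears in darkness implicates vision, while one that persists suggests a brain-wide state change.

Collect in the first two weeks, snap-freeze, store at minus 80°C and dissect after the season ends. If time gets tight, drop a dose before cutting replication.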